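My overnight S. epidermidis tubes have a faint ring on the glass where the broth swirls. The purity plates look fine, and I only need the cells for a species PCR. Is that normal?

Yes, that's normal. S. epidermidis readily sticks to glass and often leaves a little biofilm where the broth meets the air. With clean purity plates, just pellet the cells from the broth as usual and go ahead with your PCR.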